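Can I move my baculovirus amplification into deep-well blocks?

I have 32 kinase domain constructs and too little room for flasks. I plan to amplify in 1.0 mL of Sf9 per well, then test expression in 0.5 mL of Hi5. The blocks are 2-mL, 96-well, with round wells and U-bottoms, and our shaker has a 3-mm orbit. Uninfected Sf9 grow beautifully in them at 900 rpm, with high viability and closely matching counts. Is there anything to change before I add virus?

Yes, raise the speed to 1,200 rpm for every stage, including amplification. Infection swells Sf9, and a cell 25% wider sinks about 1.6 times faster, so your healthy cultures cannot vouch for 900 rpm. Both infected Sf9 and Hi5 are liable to settle there, giving erratic stocks and poor growth. Don't slow down for fear of shear.

The figure comes from one laboratory, so check it with Hi5 and swollen Sf9. Sample the upper liquid immediately after stopping, resuspend, and sample again. A higher second count means they were settling.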